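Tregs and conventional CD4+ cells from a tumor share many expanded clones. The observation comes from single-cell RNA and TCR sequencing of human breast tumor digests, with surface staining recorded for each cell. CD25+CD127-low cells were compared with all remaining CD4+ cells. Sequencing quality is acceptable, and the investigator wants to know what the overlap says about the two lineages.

**Possible cause:** The conventional group includes CD25+CD127+ cells. In breast tumors these can be activated, Treg-like cells that share clones extensively with Tregs, inflating apparent overlap between lineages.

**Fix:** Regate into CD25-negative, CD25+CD127-low and CD25+CD127+ populations. Keep all three, because the last may be an intermediate.

Within each tumor, check double-positive cells for FOXP3, CTLA4, CCR8 and LAYN against both other groups. High CD40LG, TCF7 and ANXA1 without those genes favors conventional identity. Also flag FOXP3-poor, CXCL13-high cells in the Treg gate.

Recalculate Morisita–Horn similarity for every pair, per patient, as 2Σpq/(Σp² + Σq²), using clone frequencies p and q. Report three-way clones and the fraction of Tregs sharing clones with each other group. If the double-positive cells are Treg-like and overlap drops on separating them, pooling was inflating it.

**If overlap persists:** Check sort purity. Contamination of 1–3% can explain very lopsided sharing.

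**Caution:** Evidence for this pattern is limited, so confirm it in your samples. Sharing does not reveal the direction of conversion.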